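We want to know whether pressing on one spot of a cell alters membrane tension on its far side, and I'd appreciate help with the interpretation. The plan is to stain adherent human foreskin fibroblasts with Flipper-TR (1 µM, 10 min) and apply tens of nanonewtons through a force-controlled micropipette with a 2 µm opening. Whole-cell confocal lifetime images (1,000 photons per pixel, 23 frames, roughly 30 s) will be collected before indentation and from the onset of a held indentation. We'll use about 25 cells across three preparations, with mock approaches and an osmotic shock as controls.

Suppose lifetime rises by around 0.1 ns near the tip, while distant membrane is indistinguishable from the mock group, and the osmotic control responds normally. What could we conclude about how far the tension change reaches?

Flipper-TR reports lipid packing, which responds to tension, and your osmotic control shows that it is responding in these cells. Pooling pixels over a distant region should readily resolve a shift well below 0.1 ns, with cell-to-cell scatter setting the practical limit.

Could the 30 s average hide a brief, cell-wide rise? A one-second pulse would be diluted about thirtyfold, so you would not see it. However, the indentation is held throughout, and the local signal survives that same averaging. If tension equilibrated across the cell within seconds, near and far membrane would read alike for nearly the whole acquisition. A fleeting pulse therefore could not account for the difference you see between them.

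You can conclude that the sustained tension increase, as reported by the probe, stays near the tip and does not detectably reach the far side over roughly 30 s. Plot lifetime change against distance from the pipette to estimate its reach, and give the confidence interval for the distant change relative to mock as your upper bound.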